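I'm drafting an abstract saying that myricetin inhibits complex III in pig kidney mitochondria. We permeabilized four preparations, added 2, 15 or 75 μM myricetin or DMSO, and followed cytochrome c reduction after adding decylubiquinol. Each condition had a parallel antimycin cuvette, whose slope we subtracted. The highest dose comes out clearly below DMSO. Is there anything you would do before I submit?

Subtracting matched blanks is standard, but it assumes that blocking the enzyme leaves the background unchanged. Redox-active myricetin can break that assumption by competing for substrates, and a faster blank then looks like inhibition.

Plot the total rate, the antimycin rate and their difference against dose in the same absolute units, with confidence intervals on changes from each preparation's DMSO control. A lower total with stable blanks supports your claim. Higher blanks with a convincingly steady total suggest interference. If both shift, both may contribute. Check oxygen consumption before writing "inhibits."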